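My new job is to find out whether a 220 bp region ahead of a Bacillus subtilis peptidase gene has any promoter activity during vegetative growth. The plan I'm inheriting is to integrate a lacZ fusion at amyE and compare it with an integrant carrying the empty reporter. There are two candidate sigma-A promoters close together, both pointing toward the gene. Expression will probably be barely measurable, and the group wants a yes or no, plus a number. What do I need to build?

I should build copies of this region with its promoters inactivated, and judge activity by whether the signal falls. In an E. coli chromosomal lacZ reporter, the empty construct can read about double a fragment with disabled promoters, enough to hide a real weak promoter however good the replicates are. That isn't established for Bacillus, so I won't import the gap as a correction, but it is a reason to measure my own fragment's background.

First I'll locate both −10 elements. Sigma-A is the housekeeping counterpart of sigma-70, so changing the conserved −11 adenine to thymine is the first substitution to try. I need each single mutant and the double, all with the original length and junctions.

Next I'll integrate them at amyE in the same parent. Counting the intact fusion and the empty reporter, that makes five strains to assay together, with at least three independent cultures of each. Setting the double mutant beside the empty reporter will also show whether the two baselines differ here.

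For the number, I'll take the intact mean minus the double mutant's mean, treating the mutant as a working estimate of background. To get the standard error, I'll square the two standard errors, add them and take the square root. I won't sum the single-mutant effects, since silencing an upstream promoter can boost a close downstream one in vitro.

If the mutations lower nothing, I'll write "no activity detected from these elements". Then I'll map start sites in case I picked the wrong ones, or retest with any repression lifted. An in vitro transcript that vanishes with the substitution would confirm an assignment.

If I can't get the mutants built, a reading close to the empty reporter goes down as unresolved. If I can, and the drop is reproducible, I'll tell the group yes, wherever the empty reporter falls.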